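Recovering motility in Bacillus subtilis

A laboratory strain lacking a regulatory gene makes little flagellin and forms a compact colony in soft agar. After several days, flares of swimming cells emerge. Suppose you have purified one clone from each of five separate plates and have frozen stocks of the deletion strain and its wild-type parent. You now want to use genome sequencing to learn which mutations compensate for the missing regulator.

The usual first move is to credit whichever gene is mutated in every clone. Yet a few days in soft agar can select faster spreaders even from motile cells, so that gene may be unrelated to the defect.

Grow independent wild-type colonies under identical conditions, purify their edges, and sequence these isolates with your clones and both parents. Subtract parental variants. Treat genes hit in both backgrounds as probable adaptations to the agar. Group the remaining changes by pathway, because true suppressors may each affect a different gene. Confirm candidates by rebuilding them in the unselected mutant.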